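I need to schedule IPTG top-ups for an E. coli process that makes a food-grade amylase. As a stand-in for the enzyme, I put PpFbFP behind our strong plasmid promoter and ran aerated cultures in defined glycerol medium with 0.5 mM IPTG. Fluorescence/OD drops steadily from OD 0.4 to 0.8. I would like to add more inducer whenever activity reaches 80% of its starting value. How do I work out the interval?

Hold off on the schedule, because your promoter may not be fading. Strongly expressed PpFbFP can lose fluorescence per biomass in minimal glycerol even under steady induction. Degradation explains part of this, and insufficient flavin may contribute, although that is unproven. An interval fitted to your curve could simply time the reporter's decline.

1. Most importantly, put YFP and iLOV into the same vector and host, behind the same promoter. Grow them aerobically beside your current strain, in your medium, at several IPTG levels including 0.5 mM.
2. Read the flavin reporters at 450 nm excitation and 495 nm emission. Subtract the fluorescence/OD of nonexpressing cells to get c, taking care with the rather dim iLOV.
3. During exponential growth, fit the slopes of ln(OD) and ln(c), called μ and s. Net production is c(μ + s). Fit each strain separately, since PpFbFP can slow growth.
4. If YFP stays flat, this window gives no reason for top-ups. If it also falls, test whether extra IPTG restores production before setting an interval.

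Use iLOV for further monitoring once it matches YFP.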